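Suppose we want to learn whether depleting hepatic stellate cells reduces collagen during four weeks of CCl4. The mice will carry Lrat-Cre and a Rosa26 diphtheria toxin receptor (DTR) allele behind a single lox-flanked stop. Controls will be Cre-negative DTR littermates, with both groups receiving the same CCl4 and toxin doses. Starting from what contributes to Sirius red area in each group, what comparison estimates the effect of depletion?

Write control collagen as I + T, for injury plus any effect of toxin on mice with the unrecombined allele. Experimental collagen is I + T + A, where A is the ablation effect. Subtraction leaves A.

Cre/Dre designs can add a term B: injured, induced, toxin-treated livers carrying Alb-DreERT2 and two-stop DTR develop slight fibrosis without Cre. Subtracting a Dre-negative control then leaves A + B.

Here there is one driver and one stop, so no lineage is left partly recombined in the experimental mice alone. Use the Cre-negative littermates and take the difference in means.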